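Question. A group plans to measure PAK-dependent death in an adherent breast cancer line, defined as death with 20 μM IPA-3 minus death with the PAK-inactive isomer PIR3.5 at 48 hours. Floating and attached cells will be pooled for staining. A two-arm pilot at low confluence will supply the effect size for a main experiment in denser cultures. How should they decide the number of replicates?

Model answer. Losing dead cells that detach is the familiar concern, but pooling takes care of it.

The calculation rests, however, on a difference from a reference that is itself a chemical treatment. When a reference causes the outcome too, the difference understates the effect, and replication only makes the wrong value more precise. An antiviral coating can look useless against bare steel in this way, because wet steel also reduces recoverable virus.

If PIR3.5 behaves like the steel, the pilot will yield a tiny or negative effect, and the group will budget for needless replicates or abandon the project. In HL-60 leukemia cells the isomer can be far more toxic than IPA-3, though it is mild in most other leukemic lines examined. Its behaviour in these adherent cells is unknown.

They should validate it in this line before choosing a number. The pilot needs vehicle and both compounds at 5, 10 and 20 μM for 48 hours, at the final density, since sparse cultures can accumulate more IPA-3. The drug's own fluorescence at one hour, excited at 405 nm and read at 450 nm, should reveal differences in exposure. If PIR3.5 stays near vehicle, they can keep it. If it kills, they should infer nothing about IPA-3's mechanism, calculate replicates from IPA-3 versus vehicle, and budget for an unrelated inhibitor and PAK depletion.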